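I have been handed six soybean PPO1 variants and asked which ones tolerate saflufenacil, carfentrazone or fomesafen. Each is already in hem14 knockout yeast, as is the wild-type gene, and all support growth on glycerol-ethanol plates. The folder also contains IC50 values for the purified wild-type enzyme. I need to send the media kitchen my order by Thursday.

My instinct is one medium, dosed near the IC50, but wild type would probably grow and hide any differences. I should expect to need hundreds of times that dose, with pH chosen per herbicide. Acidity strengthens saflufenacil and weakens carfentrazone, so I'll start at 500 µM, pH 3, and 100 µM, pH 6, respectively. Those settings are provisional, so I'll run twofold steps on wild type at both pH values and keep whichever nearly stops growth. Fomesafen may never stop it, in which case growth proves nothing and I'll assay the enzymes.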